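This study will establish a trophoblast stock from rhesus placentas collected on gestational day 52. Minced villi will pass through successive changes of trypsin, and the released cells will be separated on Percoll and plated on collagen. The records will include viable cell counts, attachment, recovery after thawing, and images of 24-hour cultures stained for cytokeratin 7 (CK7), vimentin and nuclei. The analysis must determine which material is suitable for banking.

The primary comparison will be digests 1–3 against digests 4–8, with the late group as the intended stock. Collection will therefore continue through eight rounds, totaling 200 minutes. Stopping at three to avoid stroma risks retaining only sparse, poorly attaching cells and losing most of the useful trophoblasts.

Each round will be processed separately and scored at 100–200 cells per field:

Purity (%) = 100 × (CK7-positive cells − CK7/vimentin double-positive cells) / total nuclei.

Double-positive and vimentin-only cells will be reported separately. We expect the former, whose identity is unknown, to make up roughly half of early cultures, which would nevertheless look clean by CK7 alone. We expect the latter to remain scarce even in late cultures after Percoll and plating.

Fractions will qualify for banking at 90% purity or above, provided that yield, attachment and recovery after thawing are good. Declining yield or increasing vimentin-only cells will define the endpoint.

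Because the proposed boundary rests on pooled material from one laboratory, we will plot each measure against cumulative digestion time for each placenta and adjust it accordingly.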